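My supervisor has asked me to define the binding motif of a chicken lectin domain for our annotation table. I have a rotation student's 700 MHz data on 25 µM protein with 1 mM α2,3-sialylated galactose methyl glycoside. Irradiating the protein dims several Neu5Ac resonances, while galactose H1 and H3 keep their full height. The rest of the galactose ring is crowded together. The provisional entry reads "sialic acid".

What would justify that entry? I would need to see sialic acid bind alone, and nobody has tried it. These data only locate certain protons near the protein. Galactose could rest its O4 and C6 side against the site, providing around a third of the interface, without H1 or the linkage H3 responding. I'll relabel the crowded protons as undetermined.

So I need 2-O-methyl-α-Neu5Ac and the α2,6 version of our disaccharide, plus a fresh parent sample. Each gets its own tube with 25 µM protein and 2 mM ligand, saturated for 2 s at 288 K. I'll compare fractional intensity losses, (Ioff − Ion)/Ioff.

Three positives would let the entry stand. A positive for the parent alone would make α2,3-linked galactose a probable requirement. Should just the isomer drop out, I'll suspect crowding in the site, and should just the monosaccharide drop out, I'll suspect contacts that either linkage allows.

I don't know how often neighbours hide like this. I'll cross-check by competition, which could also expose a silent tight binder, and attach concentrations to all negatives.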